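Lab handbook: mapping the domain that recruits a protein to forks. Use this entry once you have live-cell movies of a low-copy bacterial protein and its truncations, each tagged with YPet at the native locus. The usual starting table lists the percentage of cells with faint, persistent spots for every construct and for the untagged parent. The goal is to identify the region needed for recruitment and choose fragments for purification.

Establish that the full-length protein is detectably recruited before ranking truncations.

1. **Express YPet alone using the same promoter and translation signals.** Free fluorophore can give persistent spots at fork-like positions in roughly 30% of cells, against under 1% without a tag. A truncation that has lost all binding could therefore look functional.
2. **Measure that background beside your constructs, comparing brightness and growth.** Laboratories disagree about the effect, so never borrow a value.
3. **Require a reproducible excess over YPet alone.** Differences of a few points can be replicate noise. For stable-spot fractions f (construct) and b (YPet), compare constructs by (f − b)/(1 − b), which assumes that specific and background spots arise independently.
4. **Repeat in washed stationary-phase cells confirmed not to grow.** An excess that persists without replication leaves fork recruitment unresolved. Be wary of temperature-sensitive mutants, since heat itself can reduce spots.
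5. **Image replisome subunits of known stoichiometry.** They define your detection limit. If the full-length protein shows no excess, report that limit and choose fragments using another assay.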